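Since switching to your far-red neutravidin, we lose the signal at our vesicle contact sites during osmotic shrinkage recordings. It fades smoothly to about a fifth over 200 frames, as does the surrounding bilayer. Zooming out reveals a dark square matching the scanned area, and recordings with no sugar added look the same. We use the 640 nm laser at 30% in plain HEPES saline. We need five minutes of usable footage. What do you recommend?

This is photobleaching, as the dark square and identical fading without sugar show. Aim for about a tenth of your current light dose, which should cut the loss to roughly 15%.

1. Lower the 640 nm laser to 3 to 5%. Recover signal by opening the pinhole to 1.5 to 2 Airy units, widening the emission window and using your most sensitive detector.
2. Take fewer frames. One per second for 30 seconds after adding sugar, then one every five seconds, covers five minutes in 84 frames.
3. Turn off averaging, keep pixels around 150 to 200 nm, and focus in transmitted light or on a neighbouring field.
4. Test a fresh field for five minutes without sugar. If it retains 80 to 90% of its signal, you are ready to record.
5. If it still fades, add 1 to 2 mM Trolox with an oxygen scavenger, such as 2.5 mM protocatechuic acid and 50 nM protocatechuate dioxygenase. Cover the chamber, recheck the pH and match the osmolarity so that the additives don't shrink your vesicles early.

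Correct modest remaining fading against contacts in the sugar-free control, since the surrounding bilayer may replenish its label faster. If the signal is too weak at low power, neutravidin carrying a more photostable dye such as ATTO 643 is a good fallback.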